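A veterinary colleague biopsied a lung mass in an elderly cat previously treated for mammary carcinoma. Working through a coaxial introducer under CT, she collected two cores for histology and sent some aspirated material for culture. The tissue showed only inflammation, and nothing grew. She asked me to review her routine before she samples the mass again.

Most people would take extra cores, which is reasonable, but leaves any tumor cells in the aspirate unexamined. If the cat is stable after coring, she should aspirate through the introducer just before removing it, reserve unfixed material for culture, and submit the remainder in formalin for a cell block. No new puncture is needed, and malignancy in either sample counts. Though weaker alone, blocks catch different cancers, perhaps halving misses in humans. That estimate is tentative and may not transfer to cats, so she should log both results against final diagnoses.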